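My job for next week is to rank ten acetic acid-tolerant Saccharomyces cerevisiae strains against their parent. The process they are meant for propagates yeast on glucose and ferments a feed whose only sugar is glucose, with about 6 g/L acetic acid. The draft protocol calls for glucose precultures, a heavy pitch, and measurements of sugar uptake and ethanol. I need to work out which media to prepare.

A heavy pitch with acetic acid makes me wonder about a second set of precultures. With hydrolyzate-adapted Scheffersomyces stipitis fermenting xylose in defined medium under that stress, cells raised on glucose and cells raised on xylose put different strains on top. Screening from just one can cost about half of the improved strains.

But that concerns xylose uptake, and there is no xylose anywhere in my process. These cells will grow on glucose and then ferment glucose. It makes no difference to me whether the stipitis effect comes from changing sugars or from the state of the cells at harvest, because a glucose preculture already gives my strains the history that they will have in use. Another sugar would double the flasks without informing the choice.

So the draft stands. I'll prepare glucose seed medium only, grow all ten strains and the parent on the same schedule, and pitch equal biomass into replicate flasks of the feed. Then I'll rank them on glucose uptake and ethanol productivity.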